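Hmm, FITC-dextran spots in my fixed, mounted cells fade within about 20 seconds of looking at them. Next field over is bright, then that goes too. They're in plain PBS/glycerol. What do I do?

That's photobleaching: FITC fades quickly, and PBS/glycerol gives it no protection. Switching to an antifade mountant should fix it.

1. Float the coverslips off in PBS and remount in Vectashield or ProLong Gold, letting ProLong cure for 24 hours. Bleached fields won't recover, but the rest should be usable.
2. For a homemade version, use 2.5% DABCO in 90% glycerol with Tris at pH 8.5, where fluorescein is near its brightest.
3. Turn the lamp down to 10 to 25%, close the field diaphragm to the imaged area, and shutter between exposures.
4. Focus in transmitted light, then capture FITC first. For measurements, use previously unviewed fields and identical exposures.

If it still fades too fast, label the next batch with fixable Alexa Fluor 488 dextran, which is much more photostable and uses the same filters.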